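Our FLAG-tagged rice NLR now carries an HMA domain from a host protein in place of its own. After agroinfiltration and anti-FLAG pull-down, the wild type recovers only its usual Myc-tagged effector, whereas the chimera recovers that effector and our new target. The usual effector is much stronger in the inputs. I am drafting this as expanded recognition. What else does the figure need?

The figure needs a domain-deleted receptor and an activation assay before it can support that claim. A pull-down reports association anywhere on the bait, even through other proteins, and most of your bait is unchanged.

1. Join the regions flanking the HMA domain. Repeat the pull-down with deletion, wild type and chimera against both effectors.
2. Even out the inputs. An abundant effector may need roughly tenfold less Agrobacterium, although dilution cannot replace the deletion.
3. Test each effector against the purified replacement domain by calorimetry or analytical gel filtration. Add a stable, confirmed nonbinder to the pull-down as a control for the new interaction.
4. Score cell death with the helper NLR, including spots without effector and spots without helper.

Write "expanded recognition" only if both effectors activate the chimera. If the usual effector comes down with the deletion but neither binds the new domain nor causes death, while the target does both, you have switched specificity. Evidence for such leftover association is qualitative and limited, so rely on your own deletion lane.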